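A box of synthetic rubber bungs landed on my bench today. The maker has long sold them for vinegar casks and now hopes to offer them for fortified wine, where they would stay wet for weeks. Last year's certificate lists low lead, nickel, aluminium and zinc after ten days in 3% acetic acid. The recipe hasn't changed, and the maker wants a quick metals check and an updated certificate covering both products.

Would simply repeating last year's test do? It would for vinegar, but it leaves the wine question open. Alcohol can coax lead or nickel out of an elastomer that looks spotless in acid, and lead can differ by a factor of a hundred or more. I can't tell from the polymer's name whether this rubber is one of those.

My plan is therefore two sets of replicate slices, one in 3% acetic acid and one in 50% ethanol, each with matching blanks. They'll get 2 mL for every cm² of exposed surface and spend ten days at 40 °C. The maker won't like waiting, but a clean first day can precede a failing tenth.

For ICP-MS, the extracts need a ruthenium spike and tenfold dilution in 3.5% nitric acid. I'll remove the ethanol with 90 minutes of sonication at 70 °C and replace the lost volume.

My deciding column will be max(acid, ethanol) for each metal, and all must meet their limits. These liquids only approximate drinks, so a result that blocks the sale deserves confirmation in the wine.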